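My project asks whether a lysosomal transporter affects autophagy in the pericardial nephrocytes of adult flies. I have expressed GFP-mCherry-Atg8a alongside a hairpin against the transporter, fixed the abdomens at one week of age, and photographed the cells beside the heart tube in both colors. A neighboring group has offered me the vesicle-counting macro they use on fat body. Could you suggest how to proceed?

Find out how the reporter behaves in your cells before borrowing the macro. Their relatives, larval garland nephrocytes, appear to break it down so quickly that neither large autophagosomes nor trustworthy mCherry remain. In garland cells, lower whole-cell GFP is read as more autophagy, and counting bright vesicles can point the wrong way. Even there, findings differ among laboratories, so adult pericardial cells need their own test.

Raise age-matched neutral, Tor RNAi and Atg5 RNAi flies with your knockdown, keeping driver, temperature and UAS dose equal. With identical, unsaturated settings, measure background-corrected mean GFP across each whole cell at a consistent depth. Select cells by one rule, average per fly, and divide by the average of the neutral flies. Each fly is one replicate.

If Tor RNAi lowers this value and Atg5 RNAi raises it, provisionally interpret a drop in your knockdown as increased autophagy. Otherwise, do not adopt the index. Check that plain GFP under the same driver is unaffected, and look for autophagic vesicles by electron microscopy before drawing a firm conclusion.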